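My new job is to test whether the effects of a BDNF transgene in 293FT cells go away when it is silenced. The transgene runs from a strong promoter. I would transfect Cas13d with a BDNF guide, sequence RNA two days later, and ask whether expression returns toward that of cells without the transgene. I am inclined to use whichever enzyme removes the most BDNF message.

On reflection, maximum knockdown is the wrong criterion. Reversal means getting back to baseline, and DjCas13d directed at a highly expressed transcript in these cells generally pushes hundreds of other genes around. That could look like a lasting effect of BDNF, and undamaged rRNA wouldn't rule it out. hfCas13d perturbs far fewer genes for about the same silencing, so it is worth a little leftover message.

Still, experience varies from lab to lab, and with very abundant transgenes even hfCas13d sometimes lowers an untargeted reporter. I'll therefore run both enzymes in triplicate, each with its own direct repeat, pairing a shared BDNF spacer with a non-targeting control. mCherry must be a separate gene, since a fusion would fall along with BDNF. At 48 hours I'll take qPCR and fluorescence readings, comparing each enzyme with its own control.

I'll confirm the main reversals by siRNA. If hfCas13d silences adequately and costs no more mCherry, it does the experiment. DjCas13d gets the job only by winning a direct RNA-seq comparison.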